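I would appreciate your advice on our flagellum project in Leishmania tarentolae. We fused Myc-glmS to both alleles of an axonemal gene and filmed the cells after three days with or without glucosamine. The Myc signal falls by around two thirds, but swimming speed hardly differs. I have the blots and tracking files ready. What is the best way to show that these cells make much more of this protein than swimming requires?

These signals reflect two successive interventions: editing sets a starting level, and glucosamine lowers it. If editing tripled expression, your treatment merely restored the usual amount. Myc blots cannot exclude that, because unedited cells give no band.

Repeat the filming with parental and edited cells, each with and without glucosamine, on at least three occasions. Quantify native peptides by targeted mass spectrometry, normalise for input, and divide the treated edited value by the untreated parental value. Argue for spare protein only if that ratio is well below one while swimming matches the parent's.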